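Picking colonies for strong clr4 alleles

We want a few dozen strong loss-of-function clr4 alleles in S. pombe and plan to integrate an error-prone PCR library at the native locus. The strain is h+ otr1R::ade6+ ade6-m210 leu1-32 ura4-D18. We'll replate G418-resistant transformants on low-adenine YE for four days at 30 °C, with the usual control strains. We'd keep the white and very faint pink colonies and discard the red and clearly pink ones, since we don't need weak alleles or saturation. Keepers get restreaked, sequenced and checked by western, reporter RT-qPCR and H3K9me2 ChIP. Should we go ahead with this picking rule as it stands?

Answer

The main thing I'd want to know is whether colour has caught up with genotype by the time you pick. A cell that has just integrated a dead clr4 allele still carries wild-type protein and methylated nucleosomes, so its first descendants could remain silenced. However, you grow them under G418 and then replate, and forming a colony takes around twenty divisions. That is ample to dilute both the enzyme and the mark, so strong alleles should not be hiding among the reds.

Could a true null drift back to red? Silencing at otr1R depends heavily on Clr4, and there is no second H3K9 methyltransferase to take over. A fully derepressed reporter can leave a slight blush as the adenine runs down, but you already keep very faint pinks. Four days at 30 °C is normal for colour development, and your controls will show what both extremes look like on that batch of plates.

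Errors in the other direction will happen occasionally. Red ade6 cells can throw white derivatives through mutations earlier in the adenine pathway, and cells expressing ade6+ can gain ground when adenine is scarce. One replating offers little opportunity for rare mutants to take over, though, and sequencing, RT-qPCR and H3K9me2 ChIP would expose them. Sequencing also identifies any siblings created by replating.

That leaves what the rule selects for. Error-prone PCR will give you stops, frameshifts and unstable proteins alongside stable, inactive missense variants. All count as strong loss of function, and your sequences and westerns will sort them. The clearly pink colonies should mostly retain some silencing, making them the partial alleles you don't want. Discarding the odd strong allele with them costs little when you need only a few dozen and aren't claiming saturation.

So yes, go ahead with the rule as it stands. I'm confident it will enrich for the alleles you want, and the checks you have planned already cover the plausible impostors.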